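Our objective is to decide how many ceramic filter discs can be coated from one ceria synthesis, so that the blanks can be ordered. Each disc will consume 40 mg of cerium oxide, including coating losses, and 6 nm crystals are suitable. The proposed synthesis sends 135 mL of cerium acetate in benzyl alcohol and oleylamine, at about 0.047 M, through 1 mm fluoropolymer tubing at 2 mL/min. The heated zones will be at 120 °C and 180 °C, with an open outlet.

**Basis of the estimate.** Multiplying output per minute by pumping time assumes that all the feed gets through. Pumped alone, this ceria precursor clogs the tubing, so that calculation would promise discs we could not coat. A simultaneous water feed prevents the blockage despite boiling in the hot zones. We will therefore include water and base the count on that process. It is established up to about 200 mL of feed, which covers our run.

**Production.**

1. We will dry cerium(III) acetate hydrate for 10 min at 130 °C and stir 6.3 mmol into 94.5 mL of benzyl alcohol and 40.5 mL of oleylamine at room temperature.
2. The tubing will have three consecutive 3 m sections, at 120 °C, 180 °C and room temperature. Its end will be fixed in a vented receiver, shielded and inside a fume hood.
3. A peristaltic pump will deliver precursor at 2 mL/min and water at 1.5 mL/min to an unheated T-fitting. We will allow boiling, because suppressing it requires pressure-rated equipment and has an uncertain effect on clogging.
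4. The product will receive three washes with ethanol and cyclohexane, followed by vacuum drying at room temperature.

**Calculation.** We will weigh the powder and heat a small portion in a thermogravimetric analyzer to find the fraction that remains as oxide. The number of discs equals the powder mass in milligrams, multiplied by that fraction and divided by 40, rounded down.

For ordering purposes, 135 mL takes 67.5 min and gives roughly 16 mg of powder per minute, or about 1,080 mg. Around a fifth of this powder is water, organics and carbonate, which leaves about 860 mg of ceria. Using the uncorrected weight would leave every disc short of oxide.

**Decision.** We will fit the water line, schedule one synthesis and order 21 blanks.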